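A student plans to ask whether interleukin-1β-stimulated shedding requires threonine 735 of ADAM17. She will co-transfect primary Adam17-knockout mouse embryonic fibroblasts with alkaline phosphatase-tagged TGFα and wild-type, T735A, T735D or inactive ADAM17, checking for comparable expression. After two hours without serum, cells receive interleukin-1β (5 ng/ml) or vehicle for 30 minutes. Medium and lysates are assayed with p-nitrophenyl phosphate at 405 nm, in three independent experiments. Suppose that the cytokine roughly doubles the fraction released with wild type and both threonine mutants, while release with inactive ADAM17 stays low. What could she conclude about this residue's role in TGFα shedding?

If I imagine that calling threonine 735 dispensable turned out to be wrong, what could the controls have missed? Another protease or leakage from damaged cells would also release reporter with inactive ADAM17, so those explanations fail. The knockout background also leaves no wild-type enzyme to cover for the mutants.

The less visible step is overexpression. Comparable expression would not reveal whether surplus enzyme compensates for a partly defective mutant. To hide a real requirement, though, shedding would have to be near a ceiling, or excess enzyme would have to bypass normal regulation. Here, release still doubles with cytokine, so it remains regulated, and a 30-minute window makes substrate exhaustion unlikely. Maturation also depends on endogenous iRhoms, which limits how much extra enzyme reaches the surface. I could miss a modest kinetic effect, but hardly an essential switch. T735A cannot be phosphorylated at that position yet responds, while T735D remains inducible too.

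I would conclude that threonine 735, and hence its phosphorylation, is not required for interleukin-1β-stimulated TGFα shedding by ADAM17 in these fibroblasts under these conditions. That leaves open subtler effects and roles with other stimuli, substrates or cell types.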